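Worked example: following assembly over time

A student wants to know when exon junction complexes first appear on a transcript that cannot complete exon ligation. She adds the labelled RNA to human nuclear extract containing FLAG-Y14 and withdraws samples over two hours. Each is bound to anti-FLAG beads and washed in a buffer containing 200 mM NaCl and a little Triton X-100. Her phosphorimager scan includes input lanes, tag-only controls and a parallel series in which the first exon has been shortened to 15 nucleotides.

The interpretation of a gently washed precipitate depends on which subunit carries the tag. When the bait is eIF4A3, stalled RNA can be recovered without any deposited complex, probably through contacts with spliceosomal proteins. Such experiments call for 1% Empigen BB throughout capture and washing, which disrupts that association and spares the locked eIF4A3–MAGOH–Y14 assembly, even without crosslinking.

Here the tag is on Y14, which does not show this extra recovery. It brings down RNA through the assembled clamp and gives the same qualitative pattern with or without Empigen. The student can therefore quantify her existing scan in the ordinary way.

For each RNA species at each time, she calculates:

Recovery = [(bead signal − tag-only signal) ÷ input signal] × fraction of input loaded.

She then plots recovery against time and looks for the first reproducible rise above background. The shortened transcript provides the routine specificity check for her substrate. It should remain near baseline, since deposition requires a site 20–24 nucleotides upstream of the exon's end.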